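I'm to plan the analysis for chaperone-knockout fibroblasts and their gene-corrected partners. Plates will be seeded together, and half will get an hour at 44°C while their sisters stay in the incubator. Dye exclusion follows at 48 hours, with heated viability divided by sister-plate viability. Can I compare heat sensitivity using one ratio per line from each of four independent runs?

Ratios in a fragile line make me pause, because a comparator that does its own damage shrinks the apparent effect. In flies, even an inactivated synaptic blocker can shift nerve branching, possibly through residual activity. In knockouts like mine, a transfected control protein can kill cells and so obscure rescue.

But that needs something to be done to the comparator. My sister plates receive no DNA, reagent or sham handling. They just go on growing, so their viability is the baseline I want.

The ratios will serve. I'll calculate one per line per run, compare the lines paired by run, and report the difference with its confidence interval.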